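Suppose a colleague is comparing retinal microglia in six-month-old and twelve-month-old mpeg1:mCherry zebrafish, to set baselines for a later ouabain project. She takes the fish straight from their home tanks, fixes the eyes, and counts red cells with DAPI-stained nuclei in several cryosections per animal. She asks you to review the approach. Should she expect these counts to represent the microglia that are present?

Yes, she should. The time to distrust this kind of count is one to three days after a lesion that destroys retinal tissue. In fixed sections after ouabain, an mpeg1:mCherry reporter can leave macrophage-like cells unlabelled, so the injured group alone comes out short. Counts at that stage should be made with L-plastin.

Her fish go directly from the tank to fixation, and neither age group receives a lesion. In uninjured retina the reporter labels the L-plastin⁺ leukocytes, and it is adequate by itself for counting microglia. She can expect ramified red cells, with an antibody stain adding little to the tally.

The rest of the review is ordinary housekeeping. She should sample comparable regions, use non-adjacent sections, keep imaging settings constant, and score without knowing the age of the fish. Each animal should contribute one average, expressed per length or area of retina. The later ouabain project will need its own counting plan, but for these baselines she should go ahead with mCherry alone.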